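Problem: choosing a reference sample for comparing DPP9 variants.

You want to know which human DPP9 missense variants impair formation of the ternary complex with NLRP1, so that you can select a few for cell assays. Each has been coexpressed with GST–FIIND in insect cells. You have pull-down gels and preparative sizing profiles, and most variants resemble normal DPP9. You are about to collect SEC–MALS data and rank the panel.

Likely cause of the similarity: These samples probably contain little ternary complex, even with normal DPP9. That complex requires a second, unpaired UPA, and self-cleaved FIIND is too stable to give up much of its own. A variant defective in accepting this UPA could thus be scored as harmless.

Why the gels mislead: FIIND binds DPP9 by itself, even when uncleavable or when Val-boroPro occupies the active site. The Kd is only about 2–4 µM, however. At a free FIIND concentration F of 0.5 µM, F/(Kd + F) gives around 15% occupancy, so SEC–MALS could then make every variant look defective.

Remedy: Establish a working reference first.

1. Supply UPA separately. Use three viruses, encoding normal DPP9, cleavable GST–FIIND (1064–1376) and SUMO–UPA. Leave no linker before residue 1213, so that the cells' SUMO proteases expose the correct end.
2. Favour FIIND M1184V. Wild-type FIIND forms largely uncleaved oligomers that travel with some DPP9.
3. Purify through GST, detach the tag and separate by size. Keep void and oligomer material out of the pool.
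4. Load 0.5–1 mg/ml for SEC–MALS, alongside a matched preparation lacking SUMO–UPA. Other groups have had mixed outcomes, so confirm the dependence in your hands.
5. Analyse each half of the double peak on its own. The front should be 250–265 kDa, matching a DPP9 dimer (200), one FIIND (35) and one UPA (18). Read 190–200 kDa as unloaded DPP9. Do not require the 306 kDa of a doubly loaded dimer.
6. Once the reference passes, prepare every variant identically and inject equal concentrations. Prioritise those that lose the UPA-dependent species despite comparable expression of all three proteins.

Limits: Overlapping peaks and concentration-dependent occupancy make the ranking approximate. Full-length NLRP1 binds more tightly and can release its C-terminal fragment through turnover, so cell assays may disagree. Do not assume that the ranking transfers to rodent proteins.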